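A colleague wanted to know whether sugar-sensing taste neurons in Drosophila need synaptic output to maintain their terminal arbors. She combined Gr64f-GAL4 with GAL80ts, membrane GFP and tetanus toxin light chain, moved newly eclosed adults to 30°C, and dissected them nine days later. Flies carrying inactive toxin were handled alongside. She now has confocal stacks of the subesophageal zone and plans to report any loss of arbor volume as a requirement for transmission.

A smaller arbor would not support that claim. The toxin can injure axons even when expressed only in adults, and her schedule gives a high, prolonged dose at a vulnerable age. Inactive toxin causes neither silencing nor injury, so her control cannot tell them apart.

She should score the existing stacks blind for beaded, fragmented or missing axons, then repeat with older flies and less toxin. A reasonable start is to rear at 17°C, hold the adults there for about eight days, and induce at 27.5°C for about four. Controls follow the same schedule, and the comparison uses raw volumes.

Those settings come from experience with one olfactory neuron class, and they reduce damage without guaranteeing its absence. Taste neurons therefore need their own pilot of a few ages, temperatures and durations. If axons look injured, she should wait longer before induction, cool it or shorten it. She should also confirm that output is blocked, for instance by imaging sugar responses in downstream neurons, and adopt the mildest condition that passes.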